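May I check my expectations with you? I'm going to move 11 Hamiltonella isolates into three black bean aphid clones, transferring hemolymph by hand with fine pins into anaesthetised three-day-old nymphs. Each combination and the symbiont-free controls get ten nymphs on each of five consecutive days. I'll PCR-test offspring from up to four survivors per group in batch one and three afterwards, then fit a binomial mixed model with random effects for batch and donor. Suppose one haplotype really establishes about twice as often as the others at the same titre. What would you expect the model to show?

My first thought is that you should see a clear positive effect for that haplotype. If the others establish about 35% of the time and it manages 70%, that is an odds ratio of roughly 4.3, or about 1.5 on the logit scale. The odds ratio will exceed two even though the probability has only doubled.

What could blur that? Hand transfer with pins delivers an uneven dose, so some nymphs will receive many more bacteria than others. But to create or hide a haplotype difference, the dose would have to track haplotype consistently. Every combination is injected on each of five days, so variation between stabs should mostly average out, while your batch and donor terms absorb shared good or bad transfers.

Then is there enough information? Four survivors in the first batch and three in each later one gives up to 16 per combination, 48 per isolate and 528 overall. Even one isolate's success rate would have a sampling error of only roughly seven percentage points, against a gap of 35 in my example. Deaths and donor variation will widen the interval, particularly if few isolates carry that haplotype, but there is reasonable room for that unless establishment is rare throughout.

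So I'd stay with the obvious expectation: a positive, probably significant haplotype coefficient, with fitted establishment probabilities about twice those of the others, and PCR-negative controls.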